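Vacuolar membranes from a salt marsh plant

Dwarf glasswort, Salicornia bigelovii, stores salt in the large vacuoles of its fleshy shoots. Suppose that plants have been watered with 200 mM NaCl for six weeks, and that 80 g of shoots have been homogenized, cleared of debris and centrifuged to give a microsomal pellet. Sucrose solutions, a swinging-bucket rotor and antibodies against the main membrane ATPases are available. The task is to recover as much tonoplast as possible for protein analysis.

Tonoplast is not always the lightest plant membrane. In these shoots it bands at roughly 1.11–1.13 g/mL, or 26–31% (w/w) sucrose, so most would sink through the customary 22% step. That range is an estimate, so measure it before choosing steps.

Centrifuge microsomes on a continuous 20–45% sucrose gradient at 100,000 × g for about 14 hours at 4°C. Take twelve fractions, read their sucrose concentrations by refractometry, and immunoblot each for V-ATPase and contaminant markers. Then prepare layers just lighter and just denser than the V-ATPase peak, and harvest their interface.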